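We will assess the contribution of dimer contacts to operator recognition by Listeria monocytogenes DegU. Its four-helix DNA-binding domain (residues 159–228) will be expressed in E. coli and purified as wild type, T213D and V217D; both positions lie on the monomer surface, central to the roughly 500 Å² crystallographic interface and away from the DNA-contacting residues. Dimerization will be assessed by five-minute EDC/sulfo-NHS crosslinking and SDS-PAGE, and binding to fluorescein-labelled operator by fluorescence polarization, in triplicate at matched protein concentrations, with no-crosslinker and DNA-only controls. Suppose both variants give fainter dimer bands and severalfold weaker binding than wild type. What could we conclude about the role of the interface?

The main alternative to consider is that aspartate damages the fold, since an unfolded domain would lose both dimerization and binding. A 70-residue domain has limited stability to spare, and aspartate is unfavourable within a helix. However, explaining a severalfold loss this way would require most of each preparation to be unfolded or inactive. These side chains are exposed in the monomer, so the charge can sit in water without disturbing the core. A modest loss of stability is plausible, but extensive unfolding at both positions is unlikely, particularly if the variants purify as soluble proteins like wild type. A circular dichroism spectrum and melt would be useful confirmation.

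An added negative charge could also weaken attraction to DNA directly. One charge away from the binding face should usually have a small effect at ordinary salt concentrations, though, and would not itself account for the fainter dimer bands. Likewise, EDC reacts with carboxylates, so the substitutions could alter crosslinking efficiency. But you are adding potential reactive groups and removing no lysines or carboxylates, so this is a poor explanation for less crosslinking in both variants. Fluorescence polarization also does not depend on that chemistry.

You could therefore reasonably conclude that the crystallographic interface mediates self-association in solution and contributes to high-affinity operator binding, most likely by positioning two domains for cooperative recognition of the operator's half-sites. Two separate substitutions affecting both readouts support that well. Describe the crosslinking as qualitative evidence of reduced dimerization, and the binding changes as apparent affinities, since they combine protein association with DNA contact. The result would not show that the free domain is a stable dimer or that dimerization is absolutely required, and it applies to the isolated domain, because full-length DegU may gain further contacts through its receiver domain.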